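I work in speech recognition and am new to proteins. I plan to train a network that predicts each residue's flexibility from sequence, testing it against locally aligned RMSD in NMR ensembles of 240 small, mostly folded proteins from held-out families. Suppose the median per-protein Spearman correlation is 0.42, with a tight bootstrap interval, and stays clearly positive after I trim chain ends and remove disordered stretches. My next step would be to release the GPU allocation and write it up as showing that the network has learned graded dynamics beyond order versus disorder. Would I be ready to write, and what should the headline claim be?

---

A median of 0.42 on held-out families looks like real predictive signal. The family split makes memorization a small concern, and the trimming shows that floppy tails aren't carrying the result. The tight interval, though, only tells me that agreement with this particular label is precisely estimated.

So what does the label measure? An NMR ensemble is usually a set of structures calculated to satisfy experimental restraints. Its members disagree where those restraints are sparse, which can reflect motion, but also overlapping peaks, missing assignments or simply few neighbouring protons. Conversely, refinement can make a mobile segment look tight. Local alignment removes the effect of distant displacements but leaves this ambiguity intact.

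Could a network that knows nothing about graded motion score 0.42? I think it could. Within folded regions, loops and exposed residues tend to have fewer restraints than buried helices and strands. Recognizing secondary structure, burial and glycines would therefore rank the spread reasonably well, transfer across families and survive the trimming. Those features also correlate with real motion, so the network may have learned some dynamics, but this test can't separate the two readings.

I would want a label that measures motion more directly. Backbone order parameters from NMR relaxation provide one for picosecond to nanosecond motion, and are available for some proteins in the BMRB. On held-out families, within ordered regions, I'd test whether higher predicted flexibility tracks lower order parameters after accounting for secondary structure, burial and residue type.

I'm fairly confident the dynamics claim is premature, so I'd keep enough GPU time for that comparison before writing. If the association survives, a claim about graded fast backbone dynamics becomes defensible. For now, the headline is that the network predicts local NMR ensemble variability from sequence, within ordered regions of unseen protein families.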